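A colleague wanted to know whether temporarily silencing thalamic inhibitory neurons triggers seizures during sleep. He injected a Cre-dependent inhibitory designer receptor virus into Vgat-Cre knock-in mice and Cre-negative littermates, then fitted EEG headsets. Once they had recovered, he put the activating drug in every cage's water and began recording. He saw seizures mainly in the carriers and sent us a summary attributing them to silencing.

Randomize identically operated carriers to drug or vehicle, and make that the main comparison. At present, silencing is inseparable from genotype. Vgat knock-ins may impair inhibition, and related Vgat-FlpO heterozygotes can seize after injection and implantation alone. The evidence is limited, so test this colony directly.

Record at least a week of continuous baseline after two weeks of recovery, and include reporter-only carriers given drug. Subtract the controls' mean change in seizure frequency from the silenced group's. If seizures predate dosing, the summary can claim at most that silencing worsened them.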